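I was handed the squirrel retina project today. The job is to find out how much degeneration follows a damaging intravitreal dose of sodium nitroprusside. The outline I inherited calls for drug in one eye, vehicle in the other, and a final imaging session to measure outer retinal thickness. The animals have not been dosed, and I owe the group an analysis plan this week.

What will stand for an undamaged retina? The outline relies on the vehicle eye, but nitroprusside can harm that eye too in these animals. If both sides thinned equally, I would conclude that nothing had happened. Baselines alone won't save me if I then subtract one eye's change from the other's.

So I need squirrels that get only vehicle, on both sides, assigned randomly and balanced for age and season. I also need spare capacity for nonresponders.

I'll collect volume scans of all eyes beforehand and at 1, 3, 7, 14, and 21 days, reading thinning from two weeks, once distortion has settled. At several registered sites, I'll take loss as 1 − later thickness/starting thickness. My estimate will be average drug-eye loss minus average control-animal loss, with n counted in animals.

The opposite eyes get their own comparison with the controls, plus masked lesion grading and a tally of those affected. The evidence for this injury is thin and I can't predict its size, so I have to measure it here.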